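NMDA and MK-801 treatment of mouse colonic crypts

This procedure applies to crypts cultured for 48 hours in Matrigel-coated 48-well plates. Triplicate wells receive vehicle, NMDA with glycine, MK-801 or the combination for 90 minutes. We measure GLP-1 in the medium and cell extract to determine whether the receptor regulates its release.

1. Wash and stimulate with 1.2 mM Mg²⁺. Removing it unblocks the receptor, but crypts, unlike GLUTag cells, can then detach rapidly even in calcium.
2. Before stimulating with less, trial 0.6, 0.3 and 0.1 mM through the complete procedure, because evidence on safe levels is lacking. Require attachment, LDH leakage, and basal and forskolin/IBMX secretion to match 1.2 mM.
3. Count crypts before and after every assay, and spin the medium, because detachment can inflate percentage release.
4. Report negative results as inconclusive, because Mg²⁺ leaves many channels blocked.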